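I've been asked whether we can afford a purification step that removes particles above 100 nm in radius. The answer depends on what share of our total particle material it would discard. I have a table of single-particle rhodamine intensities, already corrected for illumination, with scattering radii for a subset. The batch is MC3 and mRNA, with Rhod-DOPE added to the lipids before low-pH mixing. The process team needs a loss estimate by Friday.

Everything hinges on converting brightness to volume. Treating rhodamine as a coating would mean weighting particles by I^1.5, inflating the predicted loss. Here brightness should already be proportional to volume, likely because protonated MC3 pulls the negatively charged dye inside with the mRNA. Area weighting belongs to labelled PEG-lipids. So I'll divide summed rhodamine above the cutoff by total rhodamine, which also approximates the mRNA loss. Support across formulations is thin, so first I'll confirm a log intensity–log radius slope near 3 in my subset and read the cutoff brightness from that line.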